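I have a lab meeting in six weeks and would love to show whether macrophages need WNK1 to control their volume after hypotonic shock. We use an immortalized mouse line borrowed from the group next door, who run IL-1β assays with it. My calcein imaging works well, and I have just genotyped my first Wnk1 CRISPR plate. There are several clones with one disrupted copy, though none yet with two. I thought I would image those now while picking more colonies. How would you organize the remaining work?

Imaging those clones could lead you to report that WNK1 hardly matters, when their remaining allele is simply doing the job. Even a rare null from this line could mislead you, since pyroptotic swelling resembles failed volume control.

Your neighbors' assays suggest that the cells have an intact NLRP3 inflammasome. WNK1 normally helps replenish chloride and potassium, and losing it makes NLRP3 easier to trigger. Your nulls are probably dying as they grow, so further picking is a poor investment.

First, decide whether you need the inflammasome at all. For this volume question, you should not.

Second, and most important, ask next door for an immortalized line missing caspase-1, ASC or NLRP3. Otherwise, knock one out yourself and establish that LPS plus nigericin fails to release IL-1β, although that will take you past your meeting.

Third, put lentiviral Cas9-GFP and guides for the first exon of Wnk1 into that line, then sort single fluorescent cells.

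Fourth, take about 35 clones through genotyping. Something like one in five should be null. Recalculate from your own yield, using 1 − (1 − p)^n as the probability of at least one success in n clones at null frequency p.

Fifth, sequence the candidates and blot them, running a gradient gel with an overnight cold-room transfer to accommodate WNK1's size.

Sixth, image nulls against sibling control clones, including propidium iodide to flag dying cells.

For later inflammasome experiments, expand immortalized CreERT2 macrophages with both Wnk1 alleles floxed. Treat for 48 hours with a blot-titrated dose of 4-hydroxytamoxifen and use them straight away, uncloned, with treated controls. Primary cells from homozygous floxed LysM-Cre animals work as well.

At the meeting, present the death of the nulls as a hypothesis, since the support is indirect and primary nulls are viable. Recovering nulls with the same guides in the new line would be a useful check.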